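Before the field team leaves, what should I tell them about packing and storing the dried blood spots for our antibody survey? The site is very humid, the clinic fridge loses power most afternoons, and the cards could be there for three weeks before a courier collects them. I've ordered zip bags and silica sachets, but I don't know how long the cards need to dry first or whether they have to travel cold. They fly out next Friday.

Tell them to dry the cards thoroughly, seal them with plenty of desiccant, and keep them out of that fridge. Antibodies in dry spots generally tolerate three weeks at room temperature, whereas moisture damages them, and repeated power cuts invite condensation.

Cards need at least four hours to dry, and overnight in that humidity. They should lie horizontally on a rack without touching, away from sun, heaters and insects. Finished spots are uniformly dark brown. If they are still tacky in the morning, finish them in a sealed box with silica.

Pack up to ten cards per bag, separated by glassine paper, with five or so small sachets and a humidity indicator card. Press out the air, double bag them, and store them in an airtight box in the coolest room, ideally below 25 to 30°C. Check the indicators daily at first, then twice weekly, replacing the silica when they reach 30%.

The cards can travel at ambient temperature with fresh desiccant, provided they aren't left in a hot vehicle. If the site is regularly above 30°C, arrange weekly collection or use a reliable freezer nearby. At the lab, freeze them at −20°C or colder, and let bags warm before opening.

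Before Friday, order the indicator cards, glassine, racks and a temperature logger, and check that your bags are the heavy, low-permeability kind.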